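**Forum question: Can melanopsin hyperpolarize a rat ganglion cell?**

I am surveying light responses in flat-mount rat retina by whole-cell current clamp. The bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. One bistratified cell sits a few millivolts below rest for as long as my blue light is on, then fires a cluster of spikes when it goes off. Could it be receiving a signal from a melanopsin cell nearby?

**Best answer:** Rule out cone input first. In mouse retina, that mixture can leave OFF bipolar cells partly working, probably through GluK1 kainate receptors. Light withdraws their excitation and darkness restores it, which would explain your dip and burst.

Add the GluK1 antagonist ACET at 1 μM, and compare voltage during 15-second steps before and afterward. Population spiking can miss this leak. If the dip largely vanishes, yet persists in time-matched recordings without ACET, attribute it to OFF input. Findings vary among labs and may not transfer to rat, so run the comparison yourself.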